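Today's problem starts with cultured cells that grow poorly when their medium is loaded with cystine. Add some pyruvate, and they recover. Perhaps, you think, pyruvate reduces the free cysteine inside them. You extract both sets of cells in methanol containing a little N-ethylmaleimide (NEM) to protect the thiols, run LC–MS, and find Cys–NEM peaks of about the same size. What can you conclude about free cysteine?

You cannot conclude much yet. Pyruvate holds cysteine reversibly as a thiazolidine called 2MTDC. As NEM consumes free cysteine, the thiazolidine releases more. Even at 0.5 mM NEM, you are counting free and bound cysteine together, so a real decrease can disappear completely.

You need a record made while the cells were alive. Cysteine reacts irreversibly with dihydroxyacetone phosphate and glyceraldehyde-3-phosphate to give 1DC and 3GC. To measure these, wash parallel wells with ice-cold saline and extract in 80% methanol without NEM. Dry the supernatant, reconstitute in proportion to cell volume, and reserve some for 2MTDC. Spike the rest equally with standards made from labelled cysteine and each triose phosphate. Run HILIC, monitoring m/z 194.0482 in positive mode, then divide each peak by its standard and compare with controls.

Lower conjugates, higher 2MTDC and undiminished Cys–NEM indicate sequestration. Measure the triose phosphates too, because their loss also lowers the conjugates. These are slow, relative surrogates, and the evidence is narrow, so check that they rise with cystine supply in your cells.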